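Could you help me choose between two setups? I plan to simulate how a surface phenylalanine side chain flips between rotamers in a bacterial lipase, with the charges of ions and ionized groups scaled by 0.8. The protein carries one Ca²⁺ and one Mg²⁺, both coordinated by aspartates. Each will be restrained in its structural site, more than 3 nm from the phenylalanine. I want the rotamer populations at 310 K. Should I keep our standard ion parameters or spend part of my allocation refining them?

Keep the standard parameters. Refinement matters when an answer depends on how strongly the two ions bind carboxylates. A shared factor of 0.8 can underbind Ca²⁺ while treating Mg²⁺ acceptably, which can create a false Mg²⁺ preference of about 3 kJ/mol with acetate in water.

Your ions are restrained structural placeholders far from the side chain. They cannot leave or compete for a site, and neither binding free energy enters the populations you want.

I would proceed as follows.

1. Build the system at 0.8 and check that the box is neutral.
2. Equilibrate with the ion restraints on, and confirm that both sites keep their shape.
3. Start independent runs from different rotamers, adding enhanced sampling of the side-chain torsions if flips are rare.
4. Calculate the populations, removing any sampling bias by reweighting, and estimate their uncertainty from the spread between runs.

State the scaling factor and restraints in your methods, and spend the allocation on sampling the phenylalanine.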